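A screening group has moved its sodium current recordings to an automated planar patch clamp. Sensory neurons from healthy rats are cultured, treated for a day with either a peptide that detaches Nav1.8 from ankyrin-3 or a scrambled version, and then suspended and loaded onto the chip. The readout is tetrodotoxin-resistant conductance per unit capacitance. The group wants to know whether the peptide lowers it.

**What must happen before loading?**
After peptide pretreatment, give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C, then record immediately, since sensitization may fade.

**Why not simply run more wells?**
Losing ankyrin binding measurably lowers conductance in sensitized or injured neurons, but not resting ones. Ankyrin probably protects the extra channels that cAMP sends to the surface.

**When is a negative result believable?**
Only when stimulated scramble cells show higher conductance than unstimulated ones. Evidence is limited, so confirm that rise on your own instrument.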